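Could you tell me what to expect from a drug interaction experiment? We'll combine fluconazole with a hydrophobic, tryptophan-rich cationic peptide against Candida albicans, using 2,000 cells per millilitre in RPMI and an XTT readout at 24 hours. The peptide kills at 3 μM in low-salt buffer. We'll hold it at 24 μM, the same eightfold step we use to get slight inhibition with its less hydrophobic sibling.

Your step was fitted to one kind of molecule and is being handed to another. When that happens, the forecast leans toward the original, overstating whatever the original had more of. Cholesterol researchers see this when they expect the transporter ABCA1 to contribute as much export to mouse serum as to human serum. Its share is severalfold smaller, possibly because its preferred acceptor is scarcer.

What your sibling peptide probably has more of is salt sensitivity. I would therefore expect little or no growth in any peptide well, leaving no room to see an interaction. Without a peptide-only control, you could mistake that for spectacular synergy.

Although few analogues have been examined, their corrections can differ enormously. A less hydrophobic one may need thirtyfold more in RPMI than kills in buffer, whereas a tryptophan-rich one can inhibit thin cultures at the buffer concentration itself. Your background dose may belong below 3 μM. Titrate the peptide alone, doubling from 0.4 to 100 μM in this exact assay. Start at a quarter of the concentration giving 90% inhibition, and adjust until it leaves ample signal for fluconazole to reduce.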